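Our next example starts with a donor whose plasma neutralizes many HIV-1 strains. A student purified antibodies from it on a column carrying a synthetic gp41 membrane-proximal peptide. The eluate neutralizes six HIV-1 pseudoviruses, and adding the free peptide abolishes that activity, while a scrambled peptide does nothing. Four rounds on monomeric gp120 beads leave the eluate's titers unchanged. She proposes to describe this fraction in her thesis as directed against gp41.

Is she entitled to say that? Think about when survival on gp120 beads fools us. It happens with broad plasma of unknown specificity, where antibodies that need the N332 glycan supersite may fail to bind the monomer. That may describe up to half of N332-dependent plasmas, though experience differs among groups. With such samples, you would check for yourselves by comparing depletion with single and double glycan knockouts in several strains.

But look at what is in her tube. These antibodies were selected on a gp41 peptide, and that same peptide competes away all their neutralization of HIV-1. There is no unexplained activity in which an N332 response could be hiding. Since gp120 does not contain the membrane-proximal region, unchanged titers are just what we should expect.

The ordinary reading is therefore correct. She should tabulate the ID50s with specific and scrambled peptide, show the adsorption as supporting evidence, and assign the fraction to the membrane-proximal external region. Her claim concerns this eluate, and she needs no glycan mutants to make it.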